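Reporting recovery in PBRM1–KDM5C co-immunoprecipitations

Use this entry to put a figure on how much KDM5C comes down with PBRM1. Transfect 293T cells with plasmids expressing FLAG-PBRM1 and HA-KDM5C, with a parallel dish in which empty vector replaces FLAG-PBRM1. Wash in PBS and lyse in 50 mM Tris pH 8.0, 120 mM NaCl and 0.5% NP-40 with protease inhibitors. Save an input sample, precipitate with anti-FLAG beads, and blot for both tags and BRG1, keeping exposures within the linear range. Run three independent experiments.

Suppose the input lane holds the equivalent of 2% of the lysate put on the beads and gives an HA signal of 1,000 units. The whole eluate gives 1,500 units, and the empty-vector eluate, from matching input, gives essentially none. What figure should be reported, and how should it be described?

If 2% of the lysate gives 1,000 units, the whole represents 50,000 units. The eluate contains 1,500 units with essentially no background to subtract, so recovery is 3%.

Several losses separate that figure from the fraction bound in cells. Ten microlitres of packed anti-FLAG resin holds roughly several micrograms of protein, and a transfected dish might supply roughly one to ten micrograms of bait, so capture may be incomplete. Capturing half the bait would halve recovery. Lysis also dilutes the cell contents by roughly tens of times, and washing removes free partner. Over 20 minutes of washes, a complex with a one-hour half-life retains about 80%, whereas one with a five-minute half-life retains about 6%. Mild extraction may additionally leave chromatin-bound complexes in the pellet, outside both input and eluate. These effects could shift an estimate of cellular occupancy severalfold, but they do not invalidate a measured recovery.

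Overexpression can act in either direction. A rough tenfold or greater excess could favour weak association, while surplus KDM5C, or PBRM1 exceeding the supply of its endogenous partners, could lower the percentage. The empty-vector result excludes appreciable sticking to the beads, and BRG1 recovery would show that some bait joins its normal complex. Neither establishes binding at natural concentrations, but that matters only if the claim is extended to endogenous proteins.

The figure to report is 3%, described as “approximately 3% of soluble input HA-KDM5C was recovered with FLAG-PBRM1 from co-transfected 293T cells under these conditions, with essentially none in the empty-vector control.” The final value should be the mean and spread of the three experiments, accompanied by FLAG-PBRM1 recovery calculated in the same way. It should not be presented as the fraction of KDM5C bound in living cells or as evidence of direct binding.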